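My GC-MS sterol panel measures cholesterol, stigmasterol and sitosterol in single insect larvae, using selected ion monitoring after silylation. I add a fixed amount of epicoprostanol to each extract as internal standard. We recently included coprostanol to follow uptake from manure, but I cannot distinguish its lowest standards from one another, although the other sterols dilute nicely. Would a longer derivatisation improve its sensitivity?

First derivatise epicoprostanol alone at three levels, alongside an unspiked reagent blank, and integrate the coprostanol window. An internal standard can set the detection floor for its closest analogue through impurity or peak overlap, and longer derivatisation would cure neither. If the signal rises with the spike, use the least that gives precise areas, or change the standard. Then estimate the detection limit as 3.3s/slope, using the standard deviation of area ratios in replicate spiked blanks and your calibration slope. Pursue the reaction conditions if those blanks are clean.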